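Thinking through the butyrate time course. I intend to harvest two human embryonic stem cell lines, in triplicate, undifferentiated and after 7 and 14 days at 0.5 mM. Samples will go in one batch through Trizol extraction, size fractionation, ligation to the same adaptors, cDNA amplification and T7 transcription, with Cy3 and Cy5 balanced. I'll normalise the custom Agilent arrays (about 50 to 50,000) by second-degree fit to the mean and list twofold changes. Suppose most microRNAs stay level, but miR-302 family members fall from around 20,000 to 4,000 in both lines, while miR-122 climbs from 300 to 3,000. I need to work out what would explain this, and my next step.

The obvious reading is differentiation. The miR-302 family is driven by OCT4 and SOX2, so a fivefold fall suggests loss of pluripotency, while a tenfold rise in liver-enriched miR-122 suggests that some cells are heading towards hepatic endoderm.

Could the array procedure have created this? Ligation and amplification favour certain sequences, but I'm comparing each microRNA with itself, using the same adaptors in one batch, so those biases largely cancel. The dyes are balanced, and all four values sit comfortably between background and saturation. A normalisation error would move other probes of similar intensity too, yet most stay level. None of this plausibly gives opposite five- and tenfold changes in two lines.

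The changes are real, and differentiation is the best explanation, although bulk RNA can't tell me how many cells are involved. Next I'll measure OCT4, NANOG, SOX17, FOXA2, HNF4A and AFP across the time course, and stain for OCT4 and HNF4A to see what fraction has left pluripotency and taken a hepatic direction.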